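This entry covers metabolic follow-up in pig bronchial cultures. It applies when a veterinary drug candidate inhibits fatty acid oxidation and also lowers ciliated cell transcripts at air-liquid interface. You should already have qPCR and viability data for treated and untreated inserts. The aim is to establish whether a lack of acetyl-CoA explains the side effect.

1. Before measuring metabolites, test acetate or citrate alone on differentiation. Limited mouse evidence suggests that either can block it at 5 mM despite pH adjustment, perhaps by restraining fatty acid oxidation.
2. Attempt rescue only at a harmless dose, since suppression can conceal successful acetyl-CoA delivery.
3. Separately inhibit SLC25A1 and ATP citrate lyase to see whether restricting cytosolic acetyl-CoA copies the drug's effect.
4. Confirm depletion and try knockdown or BMS-303141 before recording a negative. Ciliation can fall, but laboratories disagree, so verify this in pig cells.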